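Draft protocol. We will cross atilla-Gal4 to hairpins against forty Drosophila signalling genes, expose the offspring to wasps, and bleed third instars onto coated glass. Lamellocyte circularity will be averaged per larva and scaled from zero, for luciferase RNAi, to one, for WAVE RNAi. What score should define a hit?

Comments. Any threshold assumes that both the treatment and the reference act in the cells being measured. Silencing that starts late probably leaves old protein working, and a reference that changes nothing supplies no scale.

Here atilla-Gal4 starts only during differentiation, so true hits may be missed. WAVE or Arp2/3 loss deforms plasmatocytes but not lamellocytes, so you would also be dividing by noise. Revise before choosing a cutoff:

1. Use Tep4-Gal4. Despite its progenitor label, it is more active in lamellocytes than atilla-Gal4, and depletes protein there while sparing plasmatocytes.
2. Anchor the scale with frl, Rac2 or Cdc42 RNAi, which makes lamellocytes stellate.
3. Set the cutoff outside the spread of luciferase larvae in a pilot, and require two hairpins to pass it.
4. Before trusting a low score, stain for the target where possible, looking for loss from lamellocytes and retention in plasmatocytes.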